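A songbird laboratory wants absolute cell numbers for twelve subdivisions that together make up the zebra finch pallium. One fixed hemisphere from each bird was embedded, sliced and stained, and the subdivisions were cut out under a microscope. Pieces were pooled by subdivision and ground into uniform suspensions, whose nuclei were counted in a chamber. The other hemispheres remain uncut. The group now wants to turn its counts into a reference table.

Each count equals the true number multiplied by the fraction recovered. Every cut, trim and transfer can lower that fraction, and successive recoveries multiply. Finely dissected cortex can end up about 25-30% short without washes or visibly missing tissue, so these counts cannot be assumed complete.

If all subdivisions share a recovery p, their sum S equals p times the true total. Assuming symmetry, the uncut side supplies that total, W. Hence p = S/W, and the correction is F = W/S.

Dissect each remaining pallium whole, with matching borders and treatment of fibre tracts, and count it. Multiply each bird's regional counts by its own F, then average, reporting raw counts and factors alongside. Check that F is consistent among birds and compare W with independent counts of the same structure. The corrected sum matches W automatically, and selective loss remains uncorrected.

A factor near 1.4 is a thinly supported fallback for workflows resembling finely divided 200 μm sections of mouse cortex. These finches should supply their own.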